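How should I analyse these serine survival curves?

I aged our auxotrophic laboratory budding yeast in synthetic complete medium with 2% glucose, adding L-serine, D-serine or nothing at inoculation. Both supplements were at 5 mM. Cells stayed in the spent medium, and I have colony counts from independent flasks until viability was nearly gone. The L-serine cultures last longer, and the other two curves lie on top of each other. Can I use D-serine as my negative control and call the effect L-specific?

Most people would start by comparing L-serine with the D-serine control and reading the gap as an L-specific benefit. For your experiment, that is right.

That reading runs into trouble at about 10–30 mM, where D-serine can extend lifespan too, although less than L-serine. It does this despite being unable to replace the nutrient and, at 10 mM, without shifting medium pH. Subtracting it then understates the total benefit. You used 5 mM, where D-serine is expected to behave like no addition in this medium, and your overlapping curves bear that out for your strain. Go ahead with the ordinary analysis.

1. Convert the counts to colony-forming units per millilitre, using the dilution and the volume plated.

2. Divide each flask's values by its own count at the first stationary-phase sampling, using the same starting day throughout. This gives the surviving fraction.

3. Estimate each flask's mean lifespan from that day as the area under its survival curve. For each interval, multiply the average of the two surviving fractions by the days between them, and then add up the intervals.

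4. Average those lifespans within each treatment. Count flasks as your replicates, since several plates from one flask describe the same culture.

5. Calculate L minus D with a 95% confidence interval, for example by Welch's method. If the interval lies above zero, it supports a stereospecific benefit.

6. Plot all three curves, and give L minus untreated and D minus untreated with their intervals. With curves like yours, the first should be close to L minus D and the second close to zero.

Provided the interval in step 5 supports it, write that L-serine extended chronological lifespan at 5 mM while D-serine had no detectable effect. Keep the concentration in that sentence. You need no additional cultures to make this claim.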